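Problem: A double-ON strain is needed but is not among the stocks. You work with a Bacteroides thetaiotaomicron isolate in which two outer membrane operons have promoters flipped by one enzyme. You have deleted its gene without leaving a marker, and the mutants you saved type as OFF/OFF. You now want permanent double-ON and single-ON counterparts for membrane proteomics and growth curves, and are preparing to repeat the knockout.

Put the recombinase back into one existing mutant on a plasmid you can later remove. Repeating the knockout will tend to capture the same majority state. Plasmid expression can abolish the preference for that state, and removing the plasmid makes the new arrangements permanent.

1. Choose one verified deletant. Its orientations do not matter.
2. Place the complete recombinase gene behind a functional promoter in a replicating E. coli–Bacteroides shuttle vector. Do not use one that integrates.
3. Transfer the construct into the mutant and propagate with antibiotic.
4. Compare orientation PCRs from this culture, its parent and wild type. Move on only when ON and OFF are both abundant at each locus. If either is faint, add passages or change the expression level.
5. Carry several separate cultures through antibiotic-free medium. Plate for single colonies and patch with and without drug. Keep passaging if few are sensitive.
6. Determine both orientations in the sensitive clones. To find a state of frequency p with 95% probability, test ln(0.05)/ln(1 − p) clones, or about 60 when p is 0.05. Estimate p from qPCR or an initial set of colonies.
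7. Restreak and save several independent isolates of each type. Establish by PCR that the vector and intact gene are absent and that neither promoter turns during further growth.
8. Sequence the switches, since inverted repeat numbers can vary and extra repeats have been associated with weaker transcription.
9. Quantify RNA from both operons in all four types, because one active locus can strongly affect another. Look for settling before trusting optical density.

Experience with this approach is confined to one recombinase in one species, with mixing judged by endpoint PCR. Expect uneven yields and calibrate curing time yourself. Turn to allelic exchange if the plasmid persists or a state never emerges. If a second recombinase acts on these sites, the strains will not stay fixed.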